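Disabling something often leaves enough activity to matter. I've been reading about a plant virus protease whose substrates are usually protected by swapping the glutamine before the cut for alanine. The altered protein can get cleaved regardless, probably at a newly created site next door.

The kidney transporter LAT4 reaches a similar end by another route. After induced gene deletion in mice, its mRNA falls, but durable tubule cells hold on to the protein for weeks. An early "knockout" still has much of its transporter.

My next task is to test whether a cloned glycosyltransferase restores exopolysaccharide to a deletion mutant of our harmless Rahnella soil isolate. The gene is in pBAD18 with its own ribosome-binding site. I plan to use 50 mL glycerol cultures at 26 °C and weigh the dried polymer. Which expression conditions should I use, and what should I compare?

I'm tempted to label one flask "no enzyme" just because it has no inducer. That would be as unearned as "uncleavable" or "knockout". A trickle of transcription from each plasmid copy could restore production, and seeing no gain on induction, I'd discard the gene.

Unlike those leftovers, mine may be useful. One putative Erwinia glycosyltransferase rescues fully on leakage alone, yet gives mutant-level polysaccharide at the customary 0.2% arabinose. I couldn't have deduced that, and with the mechanism unknown I can only suspect it in Rahnella.

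I'll therefore run parent and mutant, each with gene or empty vector, at zero, 0.002% and 0.2% arabinose, without glucose. After harvesting at equivalent growth phase and correcting for density, I'll judge uninduced rescue first. Any dose at which the gene harms the parent won't count against it in the mutant.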